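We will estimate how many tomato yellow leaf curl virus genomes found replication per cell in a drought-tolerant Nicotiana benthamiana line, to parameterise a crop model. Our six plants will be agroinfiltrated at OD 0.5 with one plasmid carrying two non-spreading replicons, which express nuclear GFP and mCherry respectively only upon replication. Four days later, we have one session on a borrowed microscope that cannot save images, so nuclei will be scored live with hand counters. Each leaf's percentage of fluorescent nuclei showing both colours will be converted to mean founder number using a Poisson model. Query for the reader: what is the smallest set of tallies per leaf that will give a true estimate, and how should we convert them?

Whatever we leave off the counters is lost when the session ends, so we should work backwards from the model. If green and red founders are independent Poisson draws with equal means, the double-coloured fraction of fluorescent nuclei is tanh(m/4), where m is the total mean. Two tallies, double and single, would then be enough.

But do we know the means are equal? Sharing a plasmid equalises delivery, yet the replicons could still differ in release or initiation because of their position or insert. Suppose m is 2, split 80:20. About 30% of fluorescent nuclei would show both colours, and the symmetric formula would return roughly 1.3. Imbalance always pushes that estimate down, and a pooled count of singles could never reveal it.

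Separating the singles costs one more counter. Call the green-only, red-only and double counts G, R and B. Among red-positive nuclei, the fraction lacking green is R/(R+B), which estimates the Poisson probability of no green founder. The green mean is therefore ln(1+B/R), and the red mean is likewise ln(1+B/G). Counting dark nuclei adds little, since they mix cells that never received T-DNA with cells where replication never started, and our ratios need neither.

Movement between cells cannot create doubles, because the replicons do not spread, and unreplicated T-DNA should stay dark. Uneven T-DNA dose could strain the independence assumption, but no further colour tally would repair that, so the estimate remains conditional on the model.

We should keep three tallies per leaf: green-only (G), red-only (R) and both (B). Calculate m = ln(1+B/R) + ln(1+B/G), then m/(1−exp(−m)) for founders per cell with replication, and summarise across the six plants. Unequal colour establishment is only a risk, but it would be undetectable afterwards with two tallies. We can be confident in this conversion provided founding is approximately independent and Poisson.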